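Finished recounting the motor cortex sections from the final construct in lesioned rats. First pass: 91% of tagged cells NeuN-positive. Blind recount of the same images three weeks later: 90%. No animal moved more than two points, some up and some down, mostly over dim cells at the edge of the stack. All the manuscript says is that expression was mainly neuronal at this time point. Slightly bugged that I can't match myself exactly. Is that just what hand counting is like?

Yes, that's what hand counting is like, and 91% against 90% on a blind recount is very good agreement. Dim cells at the edge of a stack are judgment calls, so a few will fall differently each time. Small shifts in both directions are ordinary scoring noise, and either count comfortably supports "mainly neuronal at this time point."

Keep the first pass as your reported result, with the spread across animals. If you like, add to the methods that a blind recount by the same observer three weeks later agreed within two percentage points for every animal. You don't need a third count, so carry on with the manuscript.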